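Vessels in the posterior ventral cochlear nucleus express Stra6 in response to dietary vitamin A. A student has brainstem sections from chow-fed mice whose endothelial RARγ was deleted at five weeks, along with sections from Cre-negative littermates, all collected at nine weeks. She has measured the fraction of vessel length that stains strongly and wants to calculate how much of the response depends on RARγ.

Knockout staining combines baseline B, expression L left from before deletion, and new induction K. Controls show B + C, where C is normal induction. Subtracting baseline gives an apparent dependence of 1 − (K + L)/C, too low by L/C. Because L can last weeks, prevent it: withhold vitamin A from embryonic day 14, delete at four weeks, refeed at five to recover C, and collect at six. Subtracting each genotype's still-depleted signal now yields 1 − K/C, for induction alone. Protein persistence is inferred, so verify that depleted staining is low.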